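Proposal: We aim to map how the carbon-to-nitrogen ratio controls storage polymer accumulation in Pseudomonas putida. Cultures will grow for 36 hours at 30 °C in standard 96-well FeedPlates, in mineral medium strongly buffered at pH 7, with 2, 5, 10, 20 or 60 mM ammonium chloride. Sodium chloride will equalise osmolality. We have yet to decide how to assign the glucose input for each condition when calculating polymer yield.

Review: Many readers will ask whether unequal salt levels disturb an osmotically driven feed, but the sodium chloride takes care of that. A subtler matter is that your experimental variable shares a compartment with your dosing system. If the variable alters the dose, a second gradient runs hidden beneath the intended one, and a single calibration turns it into an apparent biological trend.

This pairing is known to behave that way. The standard matrix yields progressively less measurable glucose as ammonium increases, bottoming out at about half by 20 mM. Possibly ammonia converts some glucose inside the silicone into products that assays miss, whose value to cells is unknown. One figure from ammonium-free buffer would be closest for your leanest wells and about twofold high for your richest. Their yields would look too low, exaggerating the benefit of nitrogen limitation.

I recommend cell-free release curves in all five media, plus one without ammonium, at 30 °C. Use three separate wells per time point over 36 hours, correct for evaporation by weighing, and retain each intercept. These curves will only bracket the input wherever cells draw ammonium down below 20 mM, because the feed may then rise during the run.

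If you need firm yields there, consider the reformulated high-release silicone, which is almost indifferent to ammonium. It supplies much more glucose, about 25 mg per well in 72 hours with a larger initial burst, so rescale the nitrogen series and calibrate that plate afresh in your leanest and richest media.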